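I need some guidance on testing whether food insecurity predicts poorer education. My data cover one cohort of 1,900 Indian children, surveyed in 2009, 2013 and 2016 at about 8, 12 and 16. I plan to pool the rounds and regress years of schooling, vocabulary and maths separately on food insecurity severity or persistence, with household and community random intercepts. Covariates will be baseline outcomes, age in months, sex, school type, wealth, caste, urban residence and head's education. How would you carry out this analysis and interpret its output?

Your mixed models are suitable, and they will estimate whether food-insecure children do worse later than otherwise similar children who started at the same level.

Arrange the data as one row per child per round, using 2013 and 2016 as outcomes and 2009 as the baseline adjustment. Put test scores on a common scale across rounds. Fit each outcome with households nested in communities, entering severity and persistence in separate models with food-secure children as the reference. Define persistence using only the rounds up to each outcome. With one child per household, the household intercept also handles repeated measurement. Compare retained and lost children at baseline, and use multiple imputation or weighting if losses are appreciable.

One might wonder whether economic shifts between surveys could move both food insecurity and education, creating an association when the rounds are pooled. In a single cohort, however, age in months is almost a label for survey round. Children differ by months within a round and by three to four years between rounds. With two outcome rounds, the age term therefore absorbs nearly all of any shared shift, and a round indicator should barely move the food insecurity coefficient. Just read the age coefficient as a mixture of maturation and period.

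Report each estimate with its 95% confidence interval, in years for schooling and standard deviations for tests, before and after covariate adjustment. For example, a maths coefficient of −0.15 would mean scores 0.15 standard deviations below those of comparable food-secure children. Increasingly negative estimates with greater severity or persistence would strengthen the finding. An interval close around zero would argue against a meaningful association, whereas a wide one would be inconclusive.

Consistently negative estimates would support the conclusion that food insecurity predicts poorer educational progress beyond baseline attainment and measured background, though they would not establish causation.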